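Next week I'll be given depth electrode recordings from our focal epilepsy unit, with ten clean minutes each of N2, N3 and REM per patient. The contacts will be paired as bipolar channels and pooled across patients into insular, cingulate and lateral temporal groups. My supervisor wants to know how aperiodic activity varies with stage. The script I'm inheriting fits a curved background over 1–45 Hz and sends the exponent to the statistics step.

I must make knee frequency, k^(1/χ), the quantity that gets tested. In log10 P(f) = b − log10(k + f^χ), the exponent χ scarcely changes among these stages, so the script would overlook N3's distinctly lower knee. I shouldn't count on the knee separating N2 from REM.

I'll also fit with k = 0. That straight-line exponent distinguishes all three stages, but it can rise simply from the bend sliding downward.

Within each stage I'll calculate BIC = N·ln(MSE) + p·ln(N), using N frequency bins, mean squared error, and three parameters per peak plus two for the line or three for the knee. Lower wins, weakly if the gap is under 2. A win for the line means using its exponent.

Otherwise I'll fit slopes well to either side of the knee. Plateaus below and matching slopes above justify reporting a knee shift. Failing that, I'll give both slopes and keep the knee descriptive, as I will if there's insufficient range. My supervisor will get regional knee frequencies by stage, accompanied by both exponents.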